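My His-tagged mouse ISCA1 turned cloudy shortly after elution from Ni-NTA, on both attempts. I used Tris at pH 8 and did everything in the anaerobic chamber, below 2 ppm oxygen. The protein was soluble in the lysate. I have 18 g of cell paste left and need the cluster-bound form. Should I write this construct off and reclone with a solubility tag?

Calling the construct insoluble would blame it for something that may depend on the purification atmosphere. Although ISCA2 behaves well without oxygen, mouse ISCA1 can precipitate under those conditions and still emerge from a cold bench purification with nearly one transferable [2Fe–2S] per dimer. The cause is unknown and laboratories' findings conflict, so check with your remaining paste.

Process 9 g in air and 9 g in the chamber, using the same buffers. If both give soluble protein, examine their UV-visible spectra first, expecting bands near 320 and 420 nm. Iron content alone can miss a cluster that oxygen has converted or moved. A mismatch means staying anaerobic and trying other buffers. A match means picking the greater cluster recovery: multiply moles of soluble monomer by the lesser of iron and sulfide per monomer, then halve it.

If the chamber half precipitates completely, establish cluster type separately, using Mössbauer spectra of induced and uninduced cells grown with ⁵⁷Fe. Whichever preparation you keep, return to the chamber for transfer assays.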